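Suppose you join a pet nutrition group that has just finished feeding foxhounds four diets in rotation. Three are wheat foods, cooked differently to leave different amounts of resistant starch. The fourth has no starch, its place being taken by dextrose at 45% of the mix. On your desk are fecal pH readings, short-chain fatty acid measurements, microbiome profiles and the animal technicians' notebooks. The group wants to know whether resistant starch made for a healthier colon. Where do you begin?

Find out whether the dogs had normal stools on every diet. Open those notebooks and set out stool scores, fecal dry matter, food eaten and weight change, diet by diet. With one meaning liquid and five meaning hard, you hope for three and a half to four. Don't trust the weight of feces collected, because nobody can pick up a puddle.

Why start there? That much dextrose can give a dog diarrhea, we think by osmosis. Fecal pH can go up by a unit or so, fatty acids can fall by more than half, and the bacterial community changes. Run the obvious comparison against that control and wheat looks wonderful simply because it didn't make the dogs ill. Laboratories don't all agree here, which is why you check your own animals.

Second, if you find diarrhea, report it as the likely source of the gap and analyze the tolerated foods by themselves. Had you fed just one wheat food and that control, the starch effect would be undeterminable. If the notebooks say nothing about stools, tell your readers diarrhea is still a likely explanation.

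Third, compare every pair of diets. When the wheat foods cluster and the control sits alone, suspect the control. Going from half a percent to two percent resistant starch, a fourfold rise, may barely touch total fatty acids or microbiota. That range is narrow, though, and cooking varied too, so don't declare resistant starch ineffective.

Fourth, verify the doses in the finished food. A glucose-based assay can mistake dextrose for starch, and a ground sample may not tell you what arrives in the colon.

Fifth, divide each wet fatty acid concentration by the dry matter fraction. You have now corrected for water, but a sick control is still sick.

Sixth, interpret diversity with the dog in view, since diarrhea can push it upward.

Finally, make your next control from pregelatinized starch or the same recipe thoroughly extruded, and confirm in a pilot that dogs tolerate it.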